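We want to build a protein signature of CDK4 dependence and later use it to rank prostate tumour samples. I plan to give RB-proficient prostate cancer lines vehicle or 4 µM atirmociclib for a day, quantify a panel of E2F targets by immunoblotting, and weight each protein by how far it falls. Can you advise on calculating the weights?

Settle the dose first, or you risk underweighting responsive proteins. Several E2F targets are suppressed less at 4 µM than at lower doses. Either cells pile up in G2/M as other CDKs are inhibited, or perhaps another target changes protein production or turnover. Blot a 24-hour dose series and measure DNA content and growth, with an RB-deficient line and a more selective inhibitor for comparison. If you see recovery, extra G2/M cells or inhibited RB-deficient growth, calculate your weights as log2(vehicle/treated) at a lower dose giving marker suppression and G1 arrest.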